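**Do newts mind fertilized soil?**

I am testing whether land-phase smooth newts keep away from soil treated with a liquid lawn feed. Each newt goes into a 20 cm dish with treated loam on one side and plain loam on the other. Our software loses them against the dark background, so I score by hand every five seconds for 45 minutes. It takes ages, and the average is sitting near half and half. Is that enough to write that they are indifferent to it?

Record each newt for about 24 hours and score just one frame every 15 minutes. That is 96 positions per animal instead of your current 540, and it covers a far more useful period.

An amphibian in a new dish may hardly move for the first hour, and its dislike of a surface may only show in where it finally rests. Toads can appear indifferent early on to something they clearly avoid across a day. Dense scoring and extra animals cannot recover hours you never watched, and your confidence interval says nothing about how strong avoidance might become. For now, write that you detected none in 45 minutes and that this was too brief to settle the question.

For the repeat, light the dark phase with infrared and keep both soils equally moist. Try for more than 16 newts, since individuals can vary a lot. Ignore frames in which the animal is within a 2.5 cm band at the join. Each newt's occupancy is then 100 × treated frames / (treated frames + plain frames). Compare those values, one per newt, with 50% using a Wilcoxon signed-rank test. Control the false discovery rate if you try several feeds, and follow up near misses, because sparse scoring can cost a weak effect its significance.

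Next, check that the newts actually went onto both soils, and draw hourly and cumulative occupancy curves. Keep recording if the cumulative curve is still rising or falling. The one-day recommendation comes from one toad species on sand, so your curves are the test of whether it suits newts on loam.

If you ever get tracking working, calculate distance per hour spent on each soil. Restlessness on the fertilized side would fit avoidance, though it would not independently confirm it. Finally, avoiding the feed in a dish would not mean that newts are safe on a treated lawn.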